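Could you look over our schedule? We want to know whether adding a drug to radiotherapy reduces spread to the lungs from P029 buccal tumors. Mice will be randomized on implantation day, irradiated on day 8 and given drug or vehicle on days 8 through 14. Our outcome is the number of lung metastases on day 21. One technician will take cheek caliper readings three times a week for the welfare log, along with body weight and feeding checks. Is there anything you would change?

Your schedule can stay as it is. Cheek calipers cause trouble when their readings decide who enters a study, balance the groups or serve as the denominator of a fold-change. With irradiated P029 tumors and a single measurer who can look back at earlier numbers, a reading around 100 mm³ often corresponds to hardly any tumor on CT, and growth appears smaller than it is on scans.

Your readings go into the welfare log. Allocation happens at implantation, the calendar sets treatment, and the result comes from the lungs. An inflated early cheek volume therefore has no route into your comparison, and you have no caliper baseline to validate.

Generate the random allocation in advance, treat on the stated days, and have the lungs counted under coded labels using the same procedure in both arms. Keep following your approved humane endpoints, including weight and feeding, and record any early removals by group. Then compare day 21 counts between drug and vehicle. Go ahead with the usual caliper monitoring.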